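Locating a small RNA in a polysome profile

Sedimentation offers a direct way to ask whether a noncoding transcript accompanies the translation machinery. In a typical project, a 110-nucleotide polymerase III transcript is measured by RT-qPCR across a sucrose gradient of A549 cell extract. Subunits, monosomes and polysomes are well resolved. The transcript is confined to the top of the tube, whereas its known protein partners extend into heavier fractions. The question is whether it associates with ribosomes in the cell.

A good trace shows only that the ribosomes survived. A weakly held RNA may have been shed, especially if its partners sediment elsewhere. A spin of about 16 hours resolves light particles enough to check that separation. Preventing such loss can require about 2% formaldehyde, and the light fixation used for translation factors may still leave the RNA looking free.

1. Plan a series of 0, 0.5, 1 and 2% formaldehyde and one higher dose, since the optimum is not established across RNAs or cell lines. Allow two 80% confluent 15 cm dishes for each.
2. Pretreat for 5 minutes with 100 µg/mL cycloheximide, and keep it in subsequent solutions.
3. Apply methanol-free formaldehyde in serum-free medium, rocking at room temperature for 10 minutes. Stop with glycine at 100 mM, and immediately collect and wash in cold PBS.
4. Suspend in about 0.5 mL of buffer (5 mM Tris pH 7.5, 2.5 mM MgCl₂, 1.5 mM KCl, DTT and inhibitors). Bring Triton X-100 and deoxycholate to 0.5% each.
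5. Sonicate on ice five times for 10 seconds, with a microtip at approximately 30% output. This opens the toughened cells, and cross-linked polysomes persist.
6. After a cold 10-minute clearing spin and 0.45 µm filtration, fractionate on 10–50% sucrose.
7. Digest 400 µL per fraction with 0.4 mg proteinase K and 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, shaking at 42°C and then 55°C for an hour apiece. Extract the RNA. Hold separate immunoblot samples at 95°C for 15 minutes.
8. Divide the transcript at 40S and beyond by its total. Select the dose where this proportion stops rising, or the last with efficient lysis.

Wider peaks are an acceptable cost and can be assigned using ribosomal proteins. Partners should now track the transcript, while eIF3 remains centred on 40S and an unrelated small RNA stays light. Because fixation can trap bystanders, claim only comigration, and seek ribosomal proteins in an unfixed pulldown of the aptamer-tagged transcript against the aptamer alone.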